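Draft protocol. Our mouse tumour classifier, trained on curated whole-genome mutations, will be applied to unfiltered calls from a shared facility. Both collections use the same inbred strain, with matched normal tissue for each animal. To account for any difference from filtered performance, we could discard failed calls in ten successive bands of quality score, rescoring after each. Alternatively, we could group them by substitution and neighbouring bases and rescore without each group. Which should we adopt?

Comments: Strain background is the customary worry with mice, but yours is the same throughout.

The choice turns on whether errors are sorted by apparent severity or by kind. A repeated mistake can occur at many levels of confidence and still do most of the harm, probably because each occurrence pushes the answer in the same direction. Sorting by confidence can then slice one cause into many small effects.

If the facility has a recurring false substitution spread across your quality bands, accuracy would creep upwards as you discarded them. You would infer diffuse noise and overlook the single source.

Take the second route. In human tumour genomes, removing one context-specific artefact can restore about four-fifths of the lost accuracy while all the other failed calls stay in. Mice and a different pipeline may behave differently, so test it as follows:

1. Score identical tumours with filtered and unfiltered calls, keeping the model fixed.
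2. Rank the 96 trinucleotide classes by excess in failed calls over passing and training calls, matched by tumour type.
3. Check the leaders for single-base repeats, remove each alone, and divide the accuracy gained by the full gap.
4. Confirm the best in held-out mice, against removing equally many other failed calls. If none dominates, remove classes cumulatively.
5. Apply all quality filters when making real predictions.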